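Can a treatment change a measurement without a matching change in the thing measured? Cells engineered to glow when they make a DNA damage signal give little light under heavy peroxide treatment, even with that signal present. Oxidation possibly hampers the light-producing reaction, and a sound sensor appears broken.

Similarly, sugar-fed soil can give off less carbon dioxide from its native organic matter while releasing more ammonium. Microbes may be burning the sugar and continuing to dismantle the rest for nitrogen. Both readings depend on an intermediate process that is itself open to the treatment.

Consider this proposal.

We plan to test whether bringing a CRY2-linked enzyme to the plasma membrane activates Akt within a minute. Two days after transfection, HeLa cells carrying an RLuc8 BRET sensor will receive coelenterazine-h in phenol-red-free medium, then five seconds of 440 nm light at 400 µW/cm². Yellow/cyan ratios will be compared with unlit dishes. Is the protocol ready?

Illumination stands where the peroxide and sugar stood, and the intermediate process is RLuc8's reaction with its substrate. Although those examples read low, this one reads high. Light near 440 nm suppresses cyan, the denominator, for up to two minutes, by a mechanism still unproven. Akt would appear activated regardless, and unlit dishes would seem to confirm it.

Revise the stimulus to 100 ms at 490 nm, blocking light near 440 nm. About 55 µW/cm² can drive CRY2 signaling without dimming the reporter; calibrate it by following a red tag to the membrane. Add an illuminated control with sensor and substrate but no CRY2, and require a flat ratio there before attributing any rise to Akt.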